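There is a piece of old cloning vector in the chromosome of Bacillus subtilis WB800, and the usual genotype doesn't list it. Test those cells by PCR for a matching plasmid backbone, and you can get a band without ever having transformed them.

Now take a protein purified from E. coli for a kinase assay. It can arrive already carrying phosphate, probably put there by the bacterium. A gel that separates phosphorylated forms can't tell who added it, so your kinase gets too much credit.

In both cases, something belonging to a trusted host is entered in the experiment's account. Keep that in mind for this problem.

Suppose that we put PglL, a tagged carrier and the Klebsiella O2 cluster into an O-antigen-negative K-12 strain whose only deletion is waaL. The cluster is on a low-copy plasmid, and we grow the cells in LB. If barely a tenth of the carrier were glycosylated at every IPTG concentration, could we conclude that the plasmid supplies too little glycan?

What has our host brought along? Like WB800, it holds DNA that nobody thinks about: most of an O-antigen cluster, unproductive because wbbL is broken. Our first two hosts inflated a signal, but this one can shrink it, which analogy alone wouldn't tell you. We might rebuild a perfectly adequate plasmid, and no blank subtraction would recover the missing product.

So we couldn't conclude that. The leftover genes can suppress glycosylation even with waaL gone. Some systems do well regardless, which is why you measure first, but with PglL and O2, deleting wbbH through wbbL can take you to about nine tenths. At a tenth, make that deletion, keep wecA, and repeat with the same plasmids and induction. Turn to glycan supply if conversion stays low.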